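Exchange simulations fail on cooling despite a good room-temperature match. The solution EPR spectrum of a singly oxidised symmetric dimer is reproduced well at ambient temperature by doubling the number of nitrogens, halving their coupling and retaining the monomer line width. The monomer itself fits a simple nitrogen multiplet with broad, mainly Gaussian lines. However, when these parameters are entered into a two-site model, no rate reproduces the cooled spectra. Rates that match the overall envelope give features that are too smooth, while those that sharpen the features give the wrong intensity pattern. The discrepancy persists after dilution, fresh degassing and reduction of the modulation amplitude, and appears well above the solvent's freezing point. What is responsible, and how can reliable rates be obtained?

The likeliest culprit is unresolved proton hyperfine structure hidden in the Gaussian width. Those couplings exchange too, so their envelope narrows by up to √2. A fixed monomer width therefore oversmooths the simulation. At room temperature, exchange broadening probably offsets this narrowing, so the match establishes neither fast exchange nor negligible protons.

- Obtain proton couplings from ENDOR of a monomer that includes the linker, checking that the dimer's frozen spectrum matches. DFT scaled to the monomer envelope is a fallback, but can overestimate linker spin.
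- Include the largest isotropic couplings explicitly on both sites, using a few effective equivalent protons if necessary.
- Refit the monomer's residual width at each temperature with these protons included, to avoid counting them twice.
- Fix those widths and fit only the dimer's rate at each temperature, including ambient.

Check the cooled monomer too, since high-field broadening there calls for nitrogen-dependent tumbling widths. If rates remain model dependent, deuterate the compound to shrink the hidden couplings, or report limits.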